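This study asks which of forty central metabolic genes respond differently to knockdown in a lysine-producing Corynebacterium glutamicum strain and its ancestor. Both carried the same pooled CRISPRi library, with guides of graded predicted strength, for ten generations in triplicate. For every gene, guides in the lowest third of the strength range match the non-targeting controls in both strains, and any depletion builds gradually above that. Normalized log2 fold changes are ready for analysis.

Guides become depleted when repression slows their host cells' growth. If even weak guides push a gene near the fitness floor, strain differences are squeezed into the weak end, and area needs supplementing with a comparison at zero strength. Here, weak guides are harmless in both strains, so that problem is absent.

We will therefore rank by area as usual. We will fit logistic curves, average the producer-minus-ancestor difference across strengths, and bootstrap 95% intervals including replicate variation. Genes whose intervals exclude zero will be candidates, with negative scores indicating greater sensitivity in the producer.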